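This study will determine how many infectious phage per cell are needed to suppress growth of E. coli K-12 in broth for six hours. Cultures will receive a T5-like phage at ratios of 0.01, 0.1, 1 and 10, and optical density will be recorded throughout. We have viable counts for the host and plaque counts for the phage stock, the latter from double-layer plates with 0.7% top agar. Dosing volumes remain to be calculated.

Every ratio depends on the stock titer, which we will remeasure before dosing. Overlays of 0.5–0.75% can undercount severalfold, so cultures would receive more phage than intended and the phage would seem too potent. Substituting dilute agarose is unsuitable, because it can lower counts and cut plaque width by half or more relative to equally dilute agar.

We will plate the stock in 0.2%, 0.3% and 0.5% bacteriological agar over 1.5% bases, in duplicate on three independent occasions. Host density, overlay volume and incubation will stay constant. Titer will equal plaques ÷ (mL plated × dilution).

We will adopt 0.3% if its log titer is level with that at 0.2%. If counts are still climbing, we will use 0.2%, provided it sets reliably, and report that no plateau was demonstrated. This check matters because the starting recipe rests on narrow evidence.

Dose volume will then equal desired ratio × cell number ÷ titer. Ratios will be reported as PFU per cell with the overlay specified, since even plateau counts may miss infectious particles.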